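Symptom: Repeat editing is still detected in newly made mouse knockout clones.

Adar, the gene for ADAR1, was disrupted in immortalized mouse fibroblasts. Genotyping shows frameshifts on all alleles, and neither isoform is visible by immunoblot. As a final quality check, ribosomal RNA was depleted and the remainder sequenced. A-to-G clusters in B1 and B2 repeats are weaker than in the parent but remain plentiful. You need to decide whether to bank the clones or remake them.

Likely cause: Nuclear ADAR2 also edits repeats, especially in the introns that these libraries capture. It can maintain nearly half of clustered editing, so persistence alone shows neither a failed knockout nor faulty calling.

Remedy: Keep the clones and delete Adarb1, which encodes ADAR2, in one of them. Sequence this double knockout beside the parent and the single knockout. For each parental cluster with good coverage throughout, calculate E = G/(A+G) over reference adenosines.

A cluster is real if 1 − E(double)/E(parent) reaches 0.85, however strong it remains in the single knockout. It is false if essentially unchanged in the double knockout, and ambiguous otherwise. Use the original clones to measure only how much editing depends on ADAR1.

If a second deletion is impractical, describe reproducibly reduced clusters as ADAR1-dependent. Persistent ones stay unresolved unless a genomic variant or misalignment explains them.

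Check: Evidence on the size of the residual is limited and mixed. Call clusters afresh in each knockout. Real surviving editing produces an excess over C-to-T and G-to-A controls that disappears when both enzymes are gone.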